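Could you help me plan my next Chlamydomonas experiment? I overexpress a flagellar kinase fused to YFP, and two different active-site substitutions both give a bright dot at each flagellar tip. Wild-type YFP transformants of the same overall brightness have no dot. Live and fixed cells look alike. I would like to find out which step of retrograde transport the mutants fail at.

Change the fluorophore first, because both alleles share it, live or fixed. YFP can stick weakly to itself where crowded, and only inactive kinase may become crowded enough, even in equally bright cells.

Fuse wild type and mutant to an unrelated monomer such as mScarlet, altering nothing else, and check that the wild type still works. At comparable expression, trace intensity from base to tip under each tag. Pursue transport if the mutant's dot survives. Otherwise leave it out of your model, and use a small epitope tag to learn which color was faithful.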